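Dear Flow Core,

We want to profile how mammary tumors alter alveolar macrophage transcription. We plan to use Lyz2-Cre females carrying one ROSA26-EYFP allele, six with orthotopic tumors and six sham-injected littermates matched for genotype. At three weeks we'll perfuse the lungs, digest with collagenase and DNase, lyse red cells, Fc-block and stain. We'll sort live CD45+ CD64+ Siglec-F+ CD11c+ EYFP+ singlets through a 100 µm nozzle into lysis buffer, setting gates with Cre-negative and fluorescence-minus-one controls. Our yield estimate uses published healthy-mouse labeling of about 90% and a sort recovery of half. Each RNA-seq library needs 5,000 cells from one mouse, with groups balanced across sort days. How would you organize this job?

Let's start with the cell budget. With 90% labeling and half lost in sorting, we need roughly 11,000 alveolar macrophages in each digest to collect 5,000. A mouse lung should release, as a rough estimate, a hundred thousand or more. The labeling figure comes from healthy animals, but even if tumors halved it, we would still have several times what we need.

Could the EYFP gate select different cells in the two groups? Tumors might alter Lyz2 expression, but the reporter records a permanent recombination event and is then driven from ROSA26. These macrophages are long-lived and mostly labeled before injection, so turning Lyz2 down would not erase the label. Newly recruited cells also express Lyz2 as they mature. Any effect of the Cre insertion itself is shared by the genotype-matched shams.

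Next we should consider purity. Mammary tumors can flood the lung with neutrophils, which will carry EYFP and sometimes Siglec-F, while eosinophils are also Siglec-F positive. Requiring both CD64 and CD11c on singlets should exclude nearly all of them. Alveolar macrophages are strongly autofluorescent near EYFP, but Cre-negative cells passed through the same gates show us that background directly.

Digestion can induce stress genes, although both groups receive the same treatment and are balanced across days. Switching to lavage would favor loosely attached cells, so it offers no clear gain. The wide nozzle and direct lysis limit further handling effects.

I am fairly confident that none of these risks warrants a change, so we should go ahead as planned. We would book the twelve mice in balanced tumor and sham batches, set gates with the stated controls, and sort each mouse into its own lysis tube for one library.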